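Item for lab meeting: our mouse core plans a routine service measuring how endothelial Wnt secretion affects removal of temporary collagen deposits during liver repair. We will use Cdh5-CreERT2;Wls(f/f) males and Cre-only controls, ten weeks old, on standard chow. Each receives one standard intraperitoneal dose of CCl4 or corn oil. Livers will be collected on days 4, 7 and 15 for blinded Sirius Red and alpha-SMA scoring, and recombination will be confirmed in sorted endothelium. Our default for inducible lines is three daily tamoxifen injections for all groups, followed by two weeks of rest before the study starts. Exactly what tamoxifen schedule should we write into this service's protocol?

Your comparison needs both genotypes to sustain the same injury and deposit similar collagen before their clearance is compared. Tamoxifen can affect the liver, and Cre activation can affect endothelium, but your identically treated Cre-only controls account for both.

The larger issue is what Wls deletion does during the two-week rest. Wnts from central vein and nearby sinusoidal endothelium maintain pericentral hepatocyte gene expression, including CYP2E1, the enzyme that converts CCl4 into its damaging radical. CYP2E1 turns over in hours to days, so two weeks is ample time for it to fall substantially. Your mutants would probably sustain less injury and deposit less collagen, which could look like faster removal or conceal slower removal. Neither oil controls nor confirmed recombination would correct that, and normalizing to day 4 would still compare repair of different lesions.

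The timing offers a way around this. CCl4 is largely activated within the first day, and necrosis is established by about 48 hours. Stellate cell activation and collagen deposition peak around days 3 to 5, then recede over the following week or two. Starting tamoxifen at 48 hours leaves the initial injury intact, whereas waiting until after day 4 risks missing much of the clearance. I estimate that Wnt output would fall two to four days after the first injection, although that depends on WLS turnover in your line. Day 4 would then be an approximate baseline, with days 7 and 15 reporting removal.

The default carries a high risk of confounding repair with reduced injury. Write in CCl4 or oil on day 0, followed by your usual tamoxifen dose on days 2, 3 and 4 for all groups, with the day 4 cohort collected before the third injection. Use those day 4 sections to check that injury and collagen are comparable, and schedule your planned recombination check on day 7.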